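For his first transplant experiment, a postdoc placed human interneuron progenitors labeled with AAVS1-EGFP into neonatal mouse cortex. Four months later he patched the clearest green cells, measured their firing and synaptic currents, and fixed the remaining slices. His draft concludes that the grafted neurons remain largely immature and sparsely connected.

Patching the clearest green cells is customary, but it may miss mature neurons, because differentiation can silence EGFP even at AAVS1. How much this matters is poorly established. He should select human nuclear antigen-positive, NeuN-positive cells with EGFP hidden, then measure, per mouse, the fraction whose native fluorescence would have been visible at the rig. If many are dark, he should patch dark cells in fresh grafts and confirm their human origin afterward. Meanwhile, his conclusion applies only to bright cells and may understate the graft's maturity and connectivity.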